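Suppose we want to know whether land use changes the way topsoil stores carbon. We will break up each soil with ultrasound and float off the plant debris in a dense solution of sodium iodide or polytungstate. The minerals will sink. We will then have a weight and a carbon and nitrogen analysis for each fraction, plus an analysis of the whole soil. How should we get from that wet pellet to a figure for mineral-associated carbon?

Most people would rinse the pellet until the salt was gone. But carbon leaves in that water. Three washes cost about a tenth of the soil's total organic carbon, with some topsoils losing hardly any and others a fifth. You understate the mineral pool, and because each soil loses its own amount, treating them all alike won't rescue your comparison.

So keep the salt. Analyse the reagent powder for carbon and nitrogen, and check that the analyser can take it. Draw off the liquid, then dry, weigh and homogenise the pellet as it is. Your pool is its carbon concentration times its salty mass, divided by the dry soil you started with. Salt lowers the concentration and raises the mass by the same factor, so it cancels. Add up the pools and compare them with the whole soil, expecting to fall a little short.

Nitrogen is another matter. Some polytungstate adds it, and even nitrogen-free iodide recovers only half to four-fifths, washed or not. Measure carbon unwashed, and give nitrogen a recovery check of its own.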